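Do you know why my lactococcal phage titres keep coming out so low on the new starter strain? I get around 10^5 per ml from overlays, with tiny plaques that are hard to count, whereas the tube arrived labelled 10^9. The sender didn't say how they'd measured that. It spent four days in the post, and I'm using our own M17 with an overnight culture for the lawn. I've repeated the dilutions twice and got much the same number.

The phage probably plates poorly on your new strain, through restriction, abortive infection or weak adsorption, and the label may refer to another host. Four days in the post rarely costs four logs.

First check your medium, though, because many lactococcal phages need calcium, which M17 lacks. Add 10 mM calcium chloride to both layers after autoclaving, and use a log phase lawn in 0.4% agar at 30 °C. Adding 0.5% glycine often enlarges plaques.

Ask for the sender's host and method, then titre on both strains together. A high count only on theirs means a host barrier, while low counts on both suggest a weak stock that needs regrowing. Meanwhile, propagate a plaque on your starter, keeping some original. If that lysate plates well, restriction or an escape mutant is likely.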